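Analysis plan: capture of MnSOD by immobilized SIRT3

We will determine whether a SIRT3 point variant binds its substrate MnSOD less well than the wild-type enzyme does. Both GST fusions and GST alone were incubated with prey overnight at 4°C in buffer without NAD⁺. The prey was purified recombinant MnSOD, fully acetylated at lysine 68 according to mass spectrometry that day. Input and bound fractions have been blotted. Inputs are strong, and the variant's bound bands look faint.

A hasty reading would call the variant defective without allowing for bait loading or background. Faint capture can also mislead when prey comes from cells whose sirtuins have already deacylated it, which calls for nicotinamide treatment before harvest. Our prey, however, is purified and verified as acetylated, and the bait had no NAD⁺ with which to deacetylate it. We will therefore analyze the existing blots as usual. We will subtract the GST-only signal, divide by input, confirm equal bait loading and interpret a reproducibly lower ratio as weaker binding by the variant.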